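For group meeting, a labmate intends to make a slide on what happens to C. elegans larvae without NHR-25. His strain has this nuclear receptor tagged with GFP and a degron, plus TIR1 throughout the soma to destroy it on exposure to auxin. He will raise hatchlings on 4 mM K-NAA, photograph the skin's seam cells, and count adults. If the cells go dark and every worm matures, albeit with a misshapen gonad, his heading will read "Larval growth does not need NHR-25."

These counts reflect the auxin chosen as well as the protein targeted. In such larvae, NHR-25 depletion on 4 mM K-NAA causes no arrest, whereas on 4 mM IAA it stops most animals. His heading would be wrong, and dark seam cells would not warn him.

He should split synchronized hatchlings among both auxins at 4 mM, ethanol matched to the IAA, and plain medium, with the TIR1-only parent on each. He should follow at least 100 per condition for four days, confirm any difference on fresh plates, and put both results on the slide.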